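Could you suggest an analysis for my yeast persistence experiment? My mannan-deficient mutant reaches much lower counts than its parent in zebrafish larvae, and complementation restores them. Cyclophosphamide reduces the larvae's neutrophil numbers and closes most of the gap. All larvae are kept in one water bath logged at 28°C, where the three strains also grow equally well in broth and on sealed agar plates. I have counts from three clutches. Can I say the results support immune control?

Yes. Such rescue can mislead in mice, which approach 38°C nightly and can cool by about 1°C on cyclophosphamide, potentially relieving a heat-sensitive mutant. Your larvae take their temperature from the shared bath regardless of treatment, and your mutant grows normally there.

Go ahead with the standard analysis. For each treatment, subtract mean log10 mutant burden from mean log10 parent burden. Test the strain-by-treatment interaction with clutch as a block, and report its confidence interval. A smaller deficit under treatment supports immune control, with the ordinary caveat that drugs have other effects.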